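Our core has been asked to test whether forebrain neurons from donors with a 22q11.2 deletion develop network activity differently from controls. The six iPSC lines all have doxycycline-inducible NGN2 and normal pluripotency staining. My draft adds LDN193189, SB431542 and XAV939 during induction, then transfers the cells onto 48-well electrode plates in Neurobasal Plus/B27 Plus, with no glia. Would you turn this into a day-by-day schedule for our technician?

Two timings need to move. Above all, postpone Plus until a week after transfer. Given immediately, it steers even well-patterned neurons toward posterior fates, and because they keep firing, the recordings give no warning. Also complete patterning ahead of doxycycline, as SMAD and WNT inhibition during induction adds little forebrain character. In this schedule, day 0 is replating.

- On day −8, start 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 in E6. IWP2 replaces your XAV939, which fails to suppress neural crest here.
- From day −7, continue those inhibitors in N2B27. PAX6 RNA appears after four days of treatment, but strong protein needs six.
- On day −2, verify that spare wells express PAX6 and FOXG1 with minimal SOX10. Wash off the inhibitors and add 2 µg/mL doxycycline.
- On day 0, spot 30,000 cells in dilute Matrigel over each well's PEI-coated electrodes. Use standard Neurobasal and vitamin A-free B27, supplemented with your normal maturation factors, doxycycline, 10 µM Y-27632 and 500 nM RO4929097.
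- On day 2, refresh 70% with that same mixture.
- On day 5, treat for one hour with 1 µg/mL mitomycin C, then change completely to retinoid-free medium with 100 nM RO4929097.
- On day 7, begin Neurobasal Plus/B27 Plus, followed by half changes at four- to five-day intervals.
- On day 14, assess identity. About four in five cells should be positive for FOXG1 and for TBR1, while HOXA1 and PRPH stay low. Avoid relying on CUX1/2 or BRN2, which appear without patterning too.

Without glia, spikes should emerge in the third week and peak near the sixth. Reserve the recorder through week seven to capture network-like bursts.

Experience is limited to one laboratory, and other switching days and BrainPhys remain untested. Before committing all six lines, compare the day-14 markers in parallel wells receiving Plus from day 0, from day 7 or not at all.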